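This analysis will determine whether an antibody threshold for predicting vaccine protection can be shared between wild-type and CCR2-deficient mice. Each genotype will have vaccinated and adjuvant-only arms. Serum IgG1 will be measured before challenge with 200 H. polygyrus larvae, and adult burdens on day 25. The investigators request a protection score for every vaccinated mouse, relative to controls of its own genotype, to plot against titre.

Scores computed as requested could rest on absent or unrepresentative controls. Unvaccinated knockouts may die with intestinal bleeding on days 7–9, although vaccinated knockouts survive and clear infection. We will therefore compare vaccinated genotypes directly, scoring each mouse as 1 − (its burden / wild-type control mean) and naming that denominator. Since mortality evidence is limited, a small pilot with humane endpoints will come first. Any losses will prompt matched sampling on days 5–6, for establishment only. Survival will accompany all counts, and lost groups will be reported as unavailable.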